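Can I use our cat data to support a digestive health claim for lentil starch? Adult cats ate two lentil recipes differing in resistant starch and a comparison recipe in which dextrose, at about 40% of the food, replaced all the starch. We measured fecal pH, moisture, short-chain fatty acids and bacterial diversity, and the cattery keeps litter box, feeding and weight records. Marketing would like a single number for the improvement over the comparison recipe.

Diarrhea can change fecal acids, pH and bacteria regardless of how much resistant starch an animal eats. In dogs, dextrose near your level can cause it, probably by holding water in the bowel, so an ordinary starch food looks beneficial by comparison. Even the dog evidence is mixed, and you should check whether this applies to your cats.

Before calculating anything, sort the litter box observations, fecal dry matter, intake and weight changes by recipe. Use consistency instead of stool weight, since liquid disappears into litter. High bacterial diversity is no assurance of health either.

If the dextrose recipe caused diarrhea, report that as the likely reason it differs, and base no claim on that gap. Compare the two lentil recipes, if both were tolerated, using their measured resistant starch and wet acid concentrations divided by the dry matter fraction. That division cannot make the sick cats a valid reference. You may find little difference, which would speak only to those doses. If stools were normal throughout, this objection largely falls away.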